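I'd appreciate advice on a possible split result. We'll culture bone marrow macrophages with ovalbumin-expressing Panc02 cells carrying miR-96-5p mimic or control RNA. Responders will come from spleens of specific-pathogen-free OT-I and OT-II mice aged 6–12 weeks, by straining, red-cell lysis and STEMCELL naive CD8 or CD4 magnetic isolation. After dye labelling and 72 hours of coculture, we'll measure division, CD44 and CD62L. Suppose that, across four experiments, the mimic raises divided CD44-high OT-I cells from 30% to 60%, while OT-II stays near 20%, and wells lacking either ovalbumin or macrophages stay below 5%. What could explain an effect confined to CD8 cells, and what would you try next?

OT-I cells recognise an ovalbumin peptide on H-2Kb, whereas OT-II cells recognise another on I-Ab. The processing routes differ, so greater antigen export to the macrophage cytosol or better class I loading could increase OT-I division alone.

The main alternative is that Panc02 cells present the peptide themselves, since they have class I but little class II. Responses below 5% without macrophages, provided this includes mimic wells, exclude tumour cells as sufficient stimulators. Macrophages could still supply costimulation or acquire ready-made tumour peptide–MHC complexes. A second possibility is a general rise in antigen supply that only the more sensitive OT-I cells detect, although OT-II at 20% is well above background and has room to respond. Pre-existing memory-like CD8 cells are an unlikely explanation, because naive isolation depletes CD44-high cells and the response requires ovalbumin.

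The likeliest reading is therefore a real increase in macrophage-dependent CD8 priming, with enhanced cross-presentation the leading mechanism. The most informative next experiment uses H-2Kb-deficient ovalbumin-expressing tumour cells. Persistence of the effect would exclude both direct presentation and transfer of tumour complexes, while its loss with H-2Kb-deficient macrophages would confirm the presenting cell. Macrophages exposed to ovalbumin-free mimic or control tumour cells can then be sorted and pulsed with graded doses of each peptide. Equal responses would point to antigen supply or processing, while a remaining OT-I advantage would implicate class I abundance, costimulation or cytokines. Measuring tumour ovalbumin and cell death would help separate supply from processing.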